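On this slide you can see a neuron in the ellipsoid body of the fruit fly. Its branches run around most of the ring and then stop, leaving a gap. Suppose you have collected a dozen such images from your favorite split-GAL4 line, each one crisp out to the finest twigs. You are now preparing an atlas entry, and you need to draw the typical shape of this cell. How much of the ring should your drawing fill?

Find the same cell with an independent driver before you draw anything. Choose one sharing neither hemidriver, keep the reporter and protocol, and recognize the cell by its soma and tract. Your dozen images share a line that may itself have stunted the arbor, and a stunted cell can look perfectly crisp. Also check whether familiar types are shorter in your line than elsewhere. We don't know how common this effect is, so let the second driver decide. If the gap persists, draw it. If the ring closes, draw the whole ring.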